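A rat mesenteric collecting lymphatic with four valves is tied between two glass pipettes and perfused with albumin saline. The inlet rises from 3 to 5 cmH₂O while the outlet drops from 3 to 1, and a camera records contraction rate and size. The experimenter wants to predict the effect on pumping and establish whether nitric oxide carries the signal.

Pressure sets flow through Q = ΔP/(pipette resistance + vessel resistance). Flow sets shear, 32μQ/(πD³), for viscosity μ and bore D. Length therefore lowers shear, the likely but unmeasured reason healthy three- or four-valve segments rarely slow at 4 cmH₂O.

So either shorten to two valves or boost nitric oxide synthesis with 1 mM luminal L-arginine. Each usually reveals inhibition, but pilot your rig.

Because arginine competes with L-NAME, test dependence in separate, unsupplemented two-valve segments, before and after 20–30 minutes of 100 µM bath L-NAME.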